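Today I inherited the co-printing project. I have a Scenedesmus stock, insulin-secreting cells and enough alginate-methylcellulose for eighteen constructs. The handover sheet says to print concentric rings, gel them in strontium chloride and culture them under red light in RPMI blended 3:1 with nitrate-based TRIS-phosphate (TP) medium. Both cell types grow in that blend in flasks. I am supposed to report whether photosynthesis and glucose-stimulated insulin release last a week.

I am tempted to trust the flasks, but those algae never went through crosslinking. Printed Scenedesmus sent straight from strontium to an RPMI blend can be dead within days, with nothing visibly wrong on printing day.

I will therefore have TP ready before I start. After ten minutes in 70 mM SrCl₂, I will aspirate, cover each whole construct with TP at once, and time five minutes before changing to the blend. I must not shorten this to a dip, which would leave most of the activity lost. Strontium phosphate precipitation is no reason to hesitate, since TP has less phosphate than RPMI.

Nobody knows why this helps, and my strain could behave differently. I will allocate six constructs to soaking, six to direct transfer and six algal controls to TP throughout. On days one, four and seven, I will calculate yield as (Fm′ − F)/Fm′ from pulse-saturated and steady fluorescence.

I also need viability staining in both co-culture groups, because a few surviving beta cells can produce a respectable stimulation index.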